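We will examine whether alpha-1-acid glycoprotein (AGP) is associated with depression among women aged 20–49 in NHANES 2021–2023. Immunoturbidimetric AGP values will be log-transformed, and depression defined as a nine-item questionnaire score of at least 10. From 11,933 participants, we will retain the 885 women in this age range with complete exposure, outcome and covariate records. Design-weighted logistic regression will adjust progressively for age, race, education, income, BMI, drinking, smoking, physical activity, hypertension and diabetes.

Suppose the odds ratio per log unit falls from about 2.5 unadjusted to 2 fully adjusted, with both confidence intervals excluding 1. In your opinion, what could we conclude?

If this association later proved wrong despite sound-looking models, the first place to look would be the step before any adjustment: selecting the 885 women. Most of the fall from 11,933 simply reflects the age and sex restriction, which defines the population without biasing it. Losses among eligible women matter more, but to manufacture an odds ratio of 2, participation would have to depend substantially on the combination of AGP and depression, beyond the covariates. Depressed women responding less often would not by itself do that. Such strong joint selection seems unlikely, and comparing included with excluded eligible women, using the phlebotomy weights, would be a reasonable check.

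The second place is what AGP represents. It rises with inflammatory illness and adiposity, and falls with pregnancy and oestrogen use. Illness can also raise questionnaire scores through fatigue, sleep and appetite items. BMI, smoking and diabetes capture part of this, and the drop from 2.5 to 2 removes about a quarter of the log odds ratio. To erase the remainder, an omitted factor would need roughly two- to threefold associations with both exposure and outcome, independent of everything already included. Some further attenuation is plausible, but complete removal is less so. Even then, the finding would have an explanation while remaining a real association.

The supported conclusion is that higher AGP is associated with greater odds of screening positive for depression among US women aged 20–49, and that the measured covariates account for only part of this. Assuming natural logarithms, the odds roughly double per 2.7-fold increase in AGP, a wide contrast for this protein, or rise about 1.6-fold per doubling. Because both were measured at the same visit, the result does not establish which came first, whether AGP is causal, or whether it is useful diagnostically. The cross-sectional association stands as stated.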